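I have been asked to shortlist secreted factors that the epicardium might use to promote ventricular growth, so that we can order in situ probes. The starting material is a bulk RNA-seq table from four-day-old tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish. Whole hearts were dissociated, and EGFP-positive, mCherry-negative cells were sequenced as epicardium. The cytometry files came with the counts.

My shortlist depends on ventricular cells being in that tube. Some ventricular epicardium is weakly mCherry-positive in these larvae, so the sort probably favored the outflow tract, and shared epicardial markers would not warn me. I will reopen the files, inspect red signal across live green singlets, and locate dim double-positive cells in confocal sections of age-matched hearts. If they are ventricular epicardium, I will request a sort that retains them. Until then, my ranking is provisional: the size of the skew is unknown, and low counts cannot rule out a ventricular factor.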